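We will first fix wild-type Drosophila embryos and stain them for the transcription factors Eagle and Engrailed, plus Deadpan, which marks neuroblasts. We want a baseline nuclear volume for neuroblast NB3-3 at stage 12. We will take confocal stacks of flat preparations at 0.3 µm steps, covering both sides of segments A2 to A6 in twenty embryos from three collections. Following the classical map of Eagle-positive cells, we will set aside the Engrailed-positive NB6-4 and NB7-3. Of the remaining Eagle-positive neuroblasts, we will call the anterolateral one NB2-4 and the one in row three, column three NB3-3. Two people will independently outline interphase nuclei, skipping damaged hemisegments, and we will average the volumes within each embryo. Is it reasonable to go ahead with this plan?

Can these markers really single out NB3-3? Eagle is expressed in four neuroblast lineages per hemisegment, namely NB2-4, NB3-3, NB6-4 and NB7-3. Engrailed marks the posterior two, leaving a choice between just two cells. Their progeny can also carry Eagle, but Deadpan and the larger size of the neuroblast separate parent from daughters. The classical map describes wild-type embryos at about this age, so I see no altered genotype or tissue that would undermine it.

Could movement during stage 12 confuse the remaining pair? Germ band retraction changes segment shape, and the tidy rows become less regular. However, the rule mainly depends on the position of two cells relative to each other, with the midline and Engrailed stripes as landmarks. Modest displacement should leave NB2-4 anterolateral to NB3-3. Restricting the work to A2 through A6 also avoids mixing thoracic and abdominal versions of the lineage, and damaged hemisegments are already excluded.

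Is the imaging fine enough for a volume? A nucleus around five micrometres across would span about seventeen sections at 0.3 µm, which is plenty for outlining. Axial blur and fixation will affect the absolute value somewhat, and flattening may change the shape. Those are ordinary properties of a baseline from fixed preparations, and they carry over to later samples handled the same way. Two independent observers will show how much the boundary depends on judgement.

What about the cell cycle and the sample size? Nuclei grow through interphase, but sampling many of them averages over that variation, while mitotic cells without a clear nuclear boundary are left out. Five segments on two sides give up to ten nuclei per embryo and two hundred overall. Averaging within embryos correctly makes the sample size twenty, and three collections guard against one unusual batch.

Yes, it is reasonable to go ahead as planned. I am fairly confident that it will identify the right cell and give a sound stage 12 baseline.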